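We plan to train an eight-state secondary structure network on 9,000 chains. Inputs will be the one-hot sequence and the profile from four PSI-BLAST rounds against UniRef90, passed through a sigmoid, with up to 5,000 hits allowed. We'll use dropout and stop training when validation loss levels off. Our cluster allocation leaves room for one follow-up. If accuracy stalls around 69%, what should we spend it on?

Best answer: Many people will suggest overfitting, but dropout and early stopping already address that.

Consider instead that you've borrowed a procedure meant to reach as far as possible, and are asking it for a close description of its starting point. Whenever each pass uses the previous catch to gather more, the later passes speak increasingly for outlying examples. Keeping only the last one discards the view from nearby.

Your outlying examples are remote homologs, which needn't have a strand or turn exactly where the query does. They probably blur the per-residue evidence, and a fourth-round profile can cost about two points. You could mistake that for the limit of your architecture. Separately, the sigmoid makes a strong score look much like a very strong one, which may lose a little more.

So spend the allocation on earlier profiles, since rounds 1 and 2 together can outperform any later round alone. Keep your hit limit and run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. Without the last-round flag, the saved profile is one round behind. Confirm on a few chains that both files appear, and reuse the first if a search converges early. Feed in both raw log-odds blocks, 40 columns altogether, beside the one-hot encoding.

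Not every lab finds a gain, so compare the stack with each early round and with your original input on validation data. Test the sigmoid separately, using several seeds and bootstrapping over chains, since its effect is small enough to be noise.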